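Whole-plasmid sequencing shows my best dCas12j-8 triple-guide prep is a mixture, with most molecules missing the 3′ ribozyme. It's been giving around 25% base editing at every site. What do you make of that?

Your construct most likely doesn't need the 3′ ribozyme. Engineered dCas12j-8 base editors can edit three sites from a plain repeat-spacer array, at least in transfected HEK293T, and 25% is a normal level. U6 transcripts already end at the terminator, provided it survived the deletion. How the guides become functional is unknown: the editor may tolerate extended guides or use ones trimmed by cellular nucleases. Your editing still stands, though it doesn't prove self-processing, which requires an active RuvC site in vitro.

The less likely alternative is that the intact minority supplies most of the activity, which is possible when guide plasmid is in excess. Check the raw reads first for a clean deletion junction, all three repeats and spacers, and the terminator. A junction between repeated sequences suggests recombination, while one at a cloning boundary suggests misassembly or parental plasmid.

To settle it, retransform a little DNA into NEB Stable or Stbl3 at 30°C, screen a dozen or so colonies, and sequence one of each form. Compare both with the original mixture in triplicate, at your usual guide dose and a tenth of it, keeping editor and total DNA constant. The low dose exposes differences hidden by saturation.

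If the deletion matches or beats the intact plasmid, as I'd expect, adopt it and start future arrays without the ribozyme. Since this is your best prep, the ribozyme might even be a hindrance. If the intact version wins, bank that clone and verify each large prep. Keep some of the mixture as your benchmark until then.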